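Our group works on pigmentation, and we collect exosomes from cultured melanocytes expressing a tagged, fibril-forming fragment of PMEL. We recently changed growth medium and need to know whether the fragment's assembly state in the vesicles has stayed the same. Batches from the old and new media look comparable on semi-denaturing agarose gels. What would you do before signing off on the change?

I would compare the batches after light cross-linking. Your gels are suitable for long polymers that withstand SDS, but a considerable shift in small oligomers could pass unnoticed.

1. Obtain control cells in which the fragment remains soluble, and prepare both lysate and exosomes. Cross-linking can turn soluble vesicle cargo into a smear without doing so in lysate, so haze alone cannot identify aggregates.
2. Put all vesicles in detergent-free PBS at matching fragment levels.
3. Warm 10 µL of each with 5 µL of newly prepared 0.015% glutaraldehyde for 15 minutes at 37°C. The working concentration is 0.005%.
4. Add 1 µL of 1 M Tris-HCl, pH 8, followed by SDS sample buffer. Denature, resolve by SDS-PAGE, and blot the full gel for the tag.
5. Using several batches per medium, compare how the signal divides among monomer, sharp oligomer bands, and larger forms.

Experience with this recipe is narrow, so titrate the glutaraldehyde for PMEL until oligomers are visible while the control lysate stays monomeric. Read the ladders as comparisons, because incomplete linking underestimates true size.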